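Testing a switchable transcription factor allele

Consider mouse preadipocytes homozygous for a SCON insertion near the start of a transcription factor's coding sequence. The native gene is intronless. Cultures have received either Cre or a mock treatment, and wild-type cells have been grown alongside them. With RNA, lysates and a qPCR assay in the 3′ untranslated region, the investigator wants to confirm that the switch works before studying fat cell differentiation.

Begin by immunoblotting all three cultures. The factor should be at wild-type levels after mock treatment and lost after Cre.

Routine validation is sufficient because of the gene's structure. Within an internal exon, a cassette's donor can bypass the rest of that exon and join the next, producing defective RNA that distant primers still count. One then measures the bypassed portion's downstream junction and picks a site where its loss causes a frameshift. An intronless gene supplies no next exon, so the available assay is appropriate.

Verify recombination by genomic PCR. Run qPCR on DNase-treated RNA with controls lacking reverse transcriptase, normalize to a stable reference gene, and calculate 100 × 2^(−ΔΔCt) percent of wild type. RNA may persist after Cre, since transcripts without downstream exon junctions often escape nonsense-mediated decay.

Because artificial introns do not perform equally well everywhere, confirm clean removal in mock-treated cells by RT-PCR across the insertion. Normal splicing and expression before Cre, followed by protein loss, justify proceeding to differentiation.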